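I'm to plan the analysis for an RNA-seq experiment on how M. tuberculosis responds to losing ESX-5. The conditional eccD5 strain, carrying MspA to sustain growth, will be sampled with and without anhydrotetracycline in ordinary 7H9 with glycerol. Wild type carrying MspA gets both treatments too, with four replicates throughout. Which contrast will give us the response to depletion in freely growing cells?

The drug's own effect on transcription is the obvious worry, but the treated wild type lets me subtract it.

What I can't subtract is an interaction between the medium and a cell that has both an extra entry route and a functional defect. Such a cell may be stressed by ingredients that bother none of its intact relatives. Here MspA probably lets in metals that the conditional strain cannot detoxify, and in ordinary 7H9 its growth is only partly restored. My gene list could mix metal stress and delayed growth with the response we want. Wild type with MspA grows normally, so it won't correct for that, and my unrepressed baseline may already be inhibited.

The contrast therefore depends on changing the cultures. Zinc at the normal 3.5 µM inhibits this strain just as copper at 4 µM does, so both must go. I'll request a base made from scratch without them, containing 0.5% glycerol and 0.01% tyloxapol and no albumin or Tween. Iron is tolerated, so every arm can have 40 mg/L ferric ammonium citrate if yields are poor. Once repressed and unrepressed porin cultures grow alike, I'll test the strain-by-treatment interaction, using only samples grown without added copper or zinc.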